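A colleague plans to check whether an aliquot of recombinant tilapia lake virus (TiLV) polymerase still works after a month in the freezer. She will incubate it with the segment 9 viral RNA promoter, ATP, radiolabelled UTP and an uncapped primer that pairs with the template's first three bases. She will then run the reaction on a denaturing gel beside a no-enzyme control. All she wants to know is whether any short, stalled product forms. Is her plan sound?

Yes, it is. The primer deserves a second look, because with this enzyme and promoter an uncapped primer with three matching bases gives no detectable product when all four NTPs are supplied. That reaction would call for a primer with only two matches. Her tube, however, contains just ATP and UTP, and in that mix the three-match primer does extend. Its band is fainter than a two-match primer's, but she is asking only whether a band appears. She should run the check as planned and take an enzyme-dependent product as evidence of activity.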